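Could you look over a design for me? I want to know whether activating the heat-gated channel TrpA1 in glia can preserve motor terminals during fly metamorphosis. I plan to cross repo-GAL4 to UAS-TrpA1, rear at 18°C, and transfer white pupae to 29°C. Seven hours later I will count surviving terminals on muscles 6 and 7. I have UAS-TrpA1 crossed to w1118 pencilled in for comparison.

Using the effector line as the sole control is common, but it assigns to the effector anything the driver stock does unaided. With repo-GAL4, that can be a great deal. At muscle 4, after 7 h of pupal life at 29°C, heterozygotes with no effector retain half or more of their junctions, whereas UAS-shibire-ts controls dismantle almost normally. That finding does not tell us the level at muscles 6 and 7, so you need to measure it there.

Start repo-GAL4 × w1118 on the same day as your other two crosses, using the same w1118 stock for both controls. Give all three identical rearing and temperature shifts. Code the preparations and score several pupae of each genotype.

Look at the controls first. Similarly low retention in both means you can proceed with this driver. High retention in both calls for a review of staging and scoring. If the driver-only pupae retain clearly more, the problem reaches your muscles too. Show all three genotypes, and claim protection by TrpA1 only for retention exceeding that of repo-GAL4/+.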